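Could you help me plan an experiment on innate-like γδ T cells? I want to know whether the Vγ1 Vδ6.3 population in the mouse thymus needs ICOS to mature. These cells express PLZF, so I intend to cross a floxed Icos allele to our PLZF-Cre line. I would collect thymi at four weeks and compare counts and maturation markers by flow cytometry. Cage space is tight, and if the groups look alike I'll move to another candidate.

Spend your first litter finding out when ICOS disappears. In thymic iNKT cells, PLZF-Cre deletion of Il2rb comes late, is incomplete and leaves protein behind, and the cells develop normally even though germline knockouts have few. Whether that carries over to your gene and lineage isn't established, but it could make you abandon a candidate you had never fully removed.

Gate your γδ population in conditional mice and Cre-negative littermates, then divide it from immature to mature using CD24, CD44 and NK1.1. Stain ICOS throughout, with a background control. For each gate where controls express it, work out the fraction remaining as (conditional intensity − background) / (littermate intensity − background). Look at the histograms for cells that stay fully positive. If you have a deletion reporter, follow it across the gates and calculate the fraction separately for deleted cells.

If nearly every cell loses ICOS before maturing, run the cohort with Cre-only controls, and move on if it looks normal. If ICOS persists, keep the candidate and try mixed knockout and wild-type chimeras, confirming that the wild-type donor rebuilds this population.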